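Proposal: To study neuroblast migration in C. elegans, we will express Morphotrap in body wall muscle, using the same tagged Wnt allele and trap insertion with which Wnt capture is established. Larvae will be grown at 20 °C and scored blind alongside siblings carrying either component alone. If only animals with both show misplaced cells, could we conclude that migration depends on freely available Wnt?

Review: An argument resting on a tag-binding trap invites the question of whether it catches the protein concerned. Such tools can fail when moved to a new target, leaving normal animals that make dispersal seem unimportant. This one captures no visible EGL-17::YPET, for reasons unknown. That ligand calls for a sink made from its receptor, EGL-15(5A), with capture and depletion verified because only about half the target cells are displaced.

Here, however, nothing is being moved to a new target. The allele, trap and tissue are the very combination known to work, and the siblings control for each component. A defect confined to animals with both would support the proposed conclusion. I recommend using Morphotrap and scoring as written.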